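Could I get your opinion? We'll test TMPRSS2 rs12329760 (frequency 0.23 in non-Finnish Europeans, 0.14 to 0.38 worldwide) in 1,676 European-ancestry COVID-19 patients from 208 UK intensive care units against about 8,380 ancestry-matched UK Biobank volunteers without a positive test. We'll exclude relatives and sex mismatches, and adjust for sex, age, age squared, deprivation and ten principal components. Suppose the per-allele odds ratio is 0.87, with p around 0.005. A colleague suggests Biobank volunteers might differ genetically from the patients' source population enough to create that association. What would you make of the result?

Let's turn the odds ratio into something we can follow. With a control allele frequency of 0.23, an odds ratio of 0.87 puts patients at about 0.206. Any artefact must therefore open a gap of roughly 2.4 percentage points somewhere between the population and our final table.

We start with where the alleles come from. Even using the worldwide extremes, we would need roughly a quarter of patients to come from a population at 0.14, or a seventh of controls from one at 0.38. Ancestry matching and ten principal components would hardly miss that. Residual differences among European-ancestry UK residents should be far smaller, and drawing on 208 units dilutes local quirks.

Next we ask who gets left behind at recruitment. Biobank volunteers are healthier and wealthier than average, and participation is partly heritable. But each copy of this allele would have to raise the chance of volunteering, or surviving to volunteer, by about 15% after adjustment for age, sex and deprivation. That would be extraordinary for a common variant, where we expect a few percent at most. Some controls will have had untested infections, but few would ever become critically ill, and including them slightly weakens an association.

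Finally, DNA becomes genotype calls. If the groups were typed separately, we could lose alleles unevenly, but we would need to miss about one in ten copies in patients. For a common SNP, ordinary call-rate and cluster checks should expose that.

So we would read this as a modest protective association, with about 13% lower odds of critical COVID-19 per allele and a rough 95% interval of 0.79 to 0.96. Your colleague's mechanism is very unlikely to be large enough to explain it. The result is reasonable evidence for a prespecified candidate, though short of genome-wide significance, and population controls cannot separate protection against infection from protection against deterioration.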